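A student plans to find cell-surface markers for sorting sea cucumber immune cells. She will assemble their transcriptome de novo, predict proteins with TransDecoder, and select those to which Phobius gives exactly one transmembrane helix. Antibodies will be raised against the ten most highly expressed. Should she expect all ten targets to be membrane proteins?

Her selection must distinguish two similar features that differ partly in their distance from an inferred origin. Move the origin, and one can pass for the other.

Signal peptides and membrane anchors both have hydrophobic cores. When TransDecoder opens a protein upstream of its true start, a signal peptide is moved inward and Phobius can call it a helix. Her list may therefore include secreted proteins, and an antibody could be wasted on a target that leaves the cell.

Before ordering, she should examine candidates lacking a signal peptide whose helix begins early, provisionally within 70 residues. Each should be cut back to the closest methionine preceding the helix and put through Phobius again. Real anchors can resemble signal peptides after trimming, so any changed call needs support from homolog starts and a second cleavage predictor. Candidates with a supported signal peptide and no remaining helix should be replaced.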